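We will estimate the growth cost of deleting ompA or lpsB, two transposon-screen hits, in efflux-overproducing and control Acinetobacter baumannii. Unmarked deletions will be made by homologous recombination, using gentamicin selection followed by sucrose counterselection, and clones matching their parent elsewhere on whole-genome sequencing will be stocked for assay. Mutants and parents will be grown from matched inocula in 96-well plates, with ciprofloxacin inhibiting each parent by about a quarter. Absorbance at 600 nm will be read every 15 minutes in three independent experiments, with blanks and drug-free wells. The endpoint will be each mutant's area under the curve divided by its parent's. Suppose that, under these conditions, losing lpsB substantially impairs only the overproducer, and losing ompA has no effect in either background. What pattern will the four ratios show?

We can begin with what the plate reader sees, which is light scattered by cells. Area under the curve combines lag, growth rate and yield, and each mutant is divided by its own parent under the same conditions. The parent's one-quarter inhibition is therefore already in the denominator, so a deletion with no effect gives 1, rather than 0.75.

What else could move that signal? Losing LpsB truncates the lipooligosaccharide core, and losing OmpA alters the envelope, so either could change clumping or scattering. To hide a substantial growth defect, though, the optical change would have to raise absorbance by a similarly large amount across much of the curve. To mimic our pattern with no growth defect, it would have to be large and confined to the lpsB overproducer. Small offsets are plausible, but nothing here points to either extreme, and strong clumping would usually show as erratic curves.

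Could we have selected away the defect while making the strains? A sick mutant might acquire a suppressor or lose pump overproduction, pulling its ratio towards 1. However, we stock only clones that match their parent elsewhere by whole-genome sequencing, which largely closes that route. The deletions are unmarked, so no resistance cassette remains to impose a cost. A new suppressor would have to take over early, and in independent cultures, to erase the difference in area.

We therefore expect three ratios near 1 and one clearly below it. The ompA ratio will be about 1 in both backgrounds, the lpsB ratio will be about 1 in the control, and the lpsB ratio will be substantially below 1 in the overproducer. Its exact value depends on how much lag, rate and yield are affected. The drug-free wells will show whether that cost comes with overproduction alone or requires ciprofloxacin.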